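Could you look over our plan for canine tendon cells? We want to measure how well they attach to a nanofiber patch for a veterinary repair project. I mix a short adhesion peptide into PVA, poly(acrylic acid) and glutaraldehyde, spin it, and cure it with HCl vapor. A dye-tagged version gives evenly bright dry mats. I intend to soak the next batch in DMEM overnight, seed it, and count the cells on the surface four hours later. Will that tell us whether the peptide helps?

Such counts arise from two things: weak sticking, which holds roughly four in five cells even on plain PVA, and firm binding to whatever peptide remains. Your bright dry mats show only that peptide went in. Curing does not anchor it, so the DMEM soak would let it escape.

The essential change is to make sodium hydroxide the first bath. Take cured, vacuum-dried patches directly into 1 M NaOH for 12 hours at room temperature, handling it as a corrosive. Follow with DMEM washes until the pH stays level with fresh DMEM. Mount the patches, give them 12 hours of UV, and warm them in medium at 37 °C for 6 hours.

Seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate, including base-treated patches without peptide. At four hours, dislodge loose cells with 10 minutes at 50 rpm, then count both populations.

Test patch extracts for toxicity, and put any aldehyde quench after the NaOH. Whether the peptide stays for weeks is unknown, so track your tagged version before planning longer cultures.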